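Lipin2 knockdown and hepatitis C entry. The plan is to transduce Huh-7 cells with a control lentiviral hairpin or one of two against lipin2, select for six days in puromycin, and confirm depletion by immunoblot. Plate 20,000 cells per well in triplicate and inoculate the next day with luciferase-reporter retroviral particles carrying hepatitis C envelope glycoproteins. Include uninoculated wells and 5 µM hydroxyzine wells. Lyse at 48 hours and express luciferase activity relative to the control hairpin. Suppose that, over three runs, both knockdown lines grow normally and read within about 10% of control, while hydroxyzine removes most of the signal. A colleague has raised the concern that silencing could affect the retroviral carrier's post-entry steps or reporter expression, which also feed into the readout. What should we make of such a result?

Let's follow a particle into one of these cells. The cell has spent six days in selection and a night settling after replating, so it has had time to lose lipin2 and restore its surface receptors. The hairpin is integrated and keeps working, so the depletion we saw on the blot should persist at inoculation. Over the next few hours our particle binds, is endocytosed and fuses in an acidic endosome. From there it behaves as a retrovirus, reverse transcribing, integrating and producing luciferase until we lyse at 48 hours.

Our colleague is right that all those later steps feed into the signal. If silencing impaired them, we would see less light and might wrongly blame entry. But we have no drop to explain. To hide a real entry defect, silencing would have to enhance the later steps by just the right amount: halved entry would need doubled downstream output, with both hairpins and across three runs. That is an unlikely coincidence, especially in cells that grow normally. A VSV-G pseudotype control would matter if we had seen a change, but this reading doesn't depend on one.

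Could the assay simply be unable to register a decrease? Hydroxyzine removes most of the signal, so we have ample range to see inhibition. The remaining limit is that a depleted cell still has some lipin2, and possibly lipin1 to cover for it, so we can't exclude a role that needs very little of the protein.

We should take this as a credible negative result: lipin2 depletion at the level achieved has no appreciable effect on entry mediated by the hepatitis C glycoproteins in Huh-7 cells. The carrier concern doesn't undermine that. Replication, assembly and release of the authentic virus remain untested.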